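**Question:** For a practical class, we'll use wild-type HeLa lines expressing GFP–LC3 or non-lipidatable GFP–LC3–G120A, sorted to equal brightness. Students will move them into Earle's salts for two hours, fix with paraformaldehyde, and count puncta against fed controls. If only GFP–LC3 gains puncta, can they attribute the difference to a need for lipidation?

**Best answer:** Poor mutant expression is the usual objection, but your brightness sorting covers that.

More interesting is that the mutant shares each cell with its native counterpart, and a capable contender can score nothing when another takes what both need. Transcript-grading software does this to accurate sequences whose reads get assigned to longer ones. With unfamiliar stimuli, G120A can likewise stay diffuse in wild-type cells yet form puncta in ATG5 knockouts, possibly because lipidated LC3 otherwise outcompetes it. Those stimuli call for testing both reporters in knockouts.

To mislead you, though, there must be a lipidation-independent route to conceal. Earle's salts produce ordinary starvation, where LC3 recruitment to autophagosomes is known to require lipidation. Keep your two lines, subtract each one's fed count, and let the students draw the standard conclusion.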